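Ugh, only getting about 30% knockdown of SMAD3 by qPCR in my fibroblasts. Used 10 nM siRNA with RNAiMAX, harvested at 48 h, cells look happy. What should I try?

My best bet is poor delivery, since fibroblasts often need more than easy lines do, and happy cells leave you room to push. Try a reverse transfection with 25 nM siRNA and 1.5 µL RNAiMAX per well of a 24 well plate. Form the complexes in Opti-MEM for 10 to 20 minutes, then add low passage cells to give about 50 to 60% confluence the next day.

On the same plate, compare 10, 25 and 50 nM, and include a nontargeting control, a validated positive control siRNA such as GAPDH or PPIB, and two other SMAD3 siRNAs if you can. Normalise to a gene you aren't targeting. That should separate the likely causes:

- If the positive control also gives less than about 70 to 80% knockdown, delivery is the problem. Try 1 to 2.5 µL of reagent, avoid confluent cells, and leave the complexes on overnight.
- If the positive control works but your original siRNA doesn't, the sequence is weak or the stock has degraded. Use a fresh aliquot or switch to the best new sequence, checking that it hits the main SMAD3 transcripts.
- If all the SMAD3 siRNAs look weak despite good delivery, the qPCR may be underreporting. Use primers that span an exon junction, ideally with an amplicon covering the siRNA site, and run a control without reverse transcriptase.

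Timing is less likely to be the cause, as 48 hours is normally fine for mRNA. Allow 72 to 96 hours for protein, and blot with an antibody that distinguishes SMAD3 from SMAD2. If you stimulate with TGF beta, compare matched treatments, because it can lower SMAD3 mRNA by itself.

Should delivery stay poor, transfect again 48 hours after the first round or move to electroporation, which works well in primary fibroblasts. Once you reach about 80%, settle on the lowest effective dose and confirm your phenotype with two separate siRNAs.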